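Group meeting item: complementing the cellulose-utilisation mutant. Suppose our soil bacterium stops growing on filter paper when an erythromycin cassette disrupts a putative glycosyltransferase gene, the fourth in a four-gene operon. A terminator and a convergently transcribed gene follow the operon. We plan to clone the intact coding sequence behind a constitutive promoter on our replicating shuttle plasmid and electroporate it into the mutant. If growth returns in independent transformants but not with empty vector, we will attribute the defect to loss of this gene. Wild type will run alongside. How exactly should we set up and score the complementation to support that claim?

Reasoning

Polarity is the usual worry, but this gene is last in its operon, followed by a terminator and a convergent gene, so there is little downstream to silence. The cassette could disturb the upstream transcript, or the mutant could carry a second mutation, but rescue by the coding sequence alone would argue against both as the cause. Constitutive expression might give the wrong dose, which would mainly complicate a negative result.

Then I think about what the cells do on the paper. Cellulose degraders can release soluble sugars, and some spread across surfaces, so a nearby wild type could feed or invade a mutant patch. A heavy inoculum can also appear to grow on carried-over nutrients and dead cells. Separate vessels and washed, matched inocula make those small concerns, and the empty vector reveals any remaining background. Plasmid loss during a long incubation would tend to weaken rescue rather than fake it.

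I see no reason to change the plan. Clone the coding sequence with a suitable ribosome binding site, verify its sequence, and select with a marker other than erythromycin resistance. Recover transformants on a permissive sugar, so you aren't selecting cellulose-growing suppressors. Compare at least three independent complemented clones with three empty-vector clones and wild type carrying empty vector, all under the same plasmid selection. Inoculate equal amounts of washed cells from the same growth phase onto filter paper as the sole carbon source, one strain per vessel, with parallel glucose and no-carbon cultures.

Score at fixed times until well after wild type has grown, recording paper breakdown and a biomass measure such as cell protein. Confirm by PCR that rescued cells retain the chromosomal disruption. If the complemented clones consistently grow while empty-vector clones grow only on glucose, I would confidently attribute the defect to loss of this gene, even if rescue is partial.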